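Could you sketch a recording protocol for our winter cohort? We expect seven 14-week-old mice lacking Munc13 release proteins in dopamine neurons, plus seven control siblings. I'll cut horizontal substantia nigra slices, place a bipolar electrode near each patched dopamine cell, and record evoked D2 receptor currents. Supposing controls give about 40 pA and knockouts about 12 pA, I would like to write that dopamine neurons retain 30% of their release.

That sentence needs a drug test behind it. In nigral slices from these knockouts, the α2 adrenergic agonist UK14,304 reversibly removes about half of the electrically evoked current. Controls lose a similar absolute amount, but for them it is only about a sixth. Dividing 12 by 40 would hide that difference.

The likeliest reason is that the electrode also recruits norepinephrine axons, in which case 30% overstates release from dopamine neurons. The drug might instead inhibit weak release from the dopamine neurons themselves.

Allow about 16 more minutes for each of several cells in both genotypes.

1. Block AMPA, NMDA, GABA-A and GABA-B receptors, and hold the cell at −55 mV.
2. Deliver five pulses at 40 Hz and 250 µA once a minute. Average three stable peaks for the baseline.
3. Perfuse 1 µM UK14,304 for eight minutes and average three steady peaks.
4. Change to 1 µM idazoxan, an α2 antagonist, for eight minutes and average another three.

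If the agonist does nothing, use your ordinary ratio. If the current falls and stays down, suspect a failing recording and repeat the timing with vehicle. If it falls and recovers, report the baseline and drug-resistant amplitudes, and describe their difference as α2-sensitive.

As a first summary, try 100 × mean knockout amplitude / mean control amplitude, with both taken in UK14,304. Average cells within each mouse first, and bootstrap the mice for confidence intervals. Print it next to the ordinary ratio, because it hasn't been shown to measure dopamine neuron release better. To name norepinephrine axons as the source, you would need to show that removing them abolishes the drug effect, or at least that the drug spares currents evoked selectively from dopamine neurons.

A loss of around 70% would demonstrate strongly impaired transmission whatever supplies the rest. Your claim concerns the remainder, so build both drugs into the winter recordings.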